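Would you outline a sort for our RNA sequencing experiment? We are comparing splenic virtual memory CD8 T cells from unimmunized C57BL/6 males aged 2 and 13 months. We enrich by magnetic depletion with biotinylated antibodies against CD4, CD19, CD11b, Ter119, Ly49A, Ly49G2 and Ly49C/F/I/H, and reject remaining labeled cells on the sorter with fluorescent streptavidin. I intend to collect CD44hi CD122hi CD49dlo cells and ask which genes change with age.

Your intended gate is suitable for this preparation. It causes trouble when Ly49+ CD8 regulatory cells are still in the sample, because they share all three markers. They are most abundant in middle age and, unlike virtual memory cells, seem to manage without T-bet. Comparisons across ages or genotypes then reflect changing proportions unless the gate is divided by Ly49.

Your cocktail already removes cells bearing Ly49A, Ly49G2 and Ly49C/F/I/H, and streptavidin catches those that escape the magnet. The cells you collect will be the Ly49− population you want, so proceed with a standard sort.

1. Process each spleen separately and keep the cells cold. Include both ages on every sorting day, so that batch does not track age.
2. Count the cells and perform your normal depletion, scaling antibodies and beads to cell number.
3. Stain with streptavidin, a viability dye, and antibodies to CD3, CD8β, CD44, CD122 and CD49d.
4. Select live, streptavidin-negative singlets that are CD3+ CD8β+. Take the CD44hi cells and then the CD122hi CD49dlo subset, using the same boundaries at both ages.
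5. Collect similar numbers from each mouse, and rerun a small portion to confirm purity.
6. Lyse promptly, assess RNA quality, and prepare libraries in batches balanced for age.
7. Test for differential expression with the mouse as the replicate and sorting day as a covariate.

You can interpret the resulting differences as age-related changes in Ly49− virtual memory cells, without an extra sorting split or a numerical correction. List the depletion antibodies in your methods, since they help define the population. Laboratories have reached mixed conclusions about the regulatory subset, so check its abundance in your own mice if you later change the cocktail. For the present experiment, book the sort as planned.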